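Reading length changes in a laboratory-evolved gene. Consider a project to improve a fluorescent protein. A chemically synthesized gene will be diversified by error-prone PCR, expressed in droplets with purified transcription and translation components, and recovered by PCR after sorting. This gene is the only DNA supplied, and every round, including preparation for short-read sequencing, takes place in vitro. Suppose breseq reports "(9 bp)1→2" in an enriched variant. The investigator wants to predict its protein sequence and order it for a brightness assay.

The call should be read as a nine-base tandem duplication. Interpreting a variant depends partly on which processes could have produced it, and the history of this DNA gives a simple answer.

The same notation needs different treatment in a genome with active insertion sequences. Many of these elements copy a short target during insertion, and in resequenced Halobacterium clones a breseq call of about 8–11 bp can stand for an entire element. That requires a mobile element to have entered the locus in the first place.

The fluorescent protein gene is synthetic and never passes through a cell. Its purified reactions supply neither a donor element nor a transposase, so there is no inserted element for read mapping or reference annotation to conceal. Polymerase slippage during repeated amplification is an ordinary source of short duplications.

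The investigator should insert the second copy at the reported position and translate the result, which retains its frame and gains three codons. That sequence can then be ordered and assayed for brightness beside the parent protein.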